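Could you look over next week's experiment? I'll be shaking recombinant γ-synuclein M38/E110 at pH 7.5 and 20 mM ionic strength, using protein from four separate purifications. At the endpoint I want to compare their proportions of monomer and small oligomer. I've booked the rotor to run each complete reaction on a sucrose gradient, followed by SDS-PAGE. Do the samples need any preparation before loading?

They can go on as they are. An extra step is needed when oligomers end up in the 50% sucrose layer and get scored as fibrils. The I38/E110 protein does that in your buffer, which is why its fibrils are pelleted before its supernatant goes on a gradient. You are using M38/E110, which gives mainly monomer and small oligomers under these conditions and leaves the 50% layer empty. There is nothing down there to misassign.

Layer each reaction onto 10–50% (w/v) sucrose steps and give it 4 hours at 113,000g. Include tubes of fresh monomer and preformed fibrils to establish where each runs. Put every fraction on the gel, the bottom one included, and make sure the summed protein agrees with your input.

Count material at 10% sucrose or below as monomer and material at 20–30% as small oligomer. Express each as a percentage of the protein recovered from that tube, then compare the four purifications. Keep your booking and run the whole reactions.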